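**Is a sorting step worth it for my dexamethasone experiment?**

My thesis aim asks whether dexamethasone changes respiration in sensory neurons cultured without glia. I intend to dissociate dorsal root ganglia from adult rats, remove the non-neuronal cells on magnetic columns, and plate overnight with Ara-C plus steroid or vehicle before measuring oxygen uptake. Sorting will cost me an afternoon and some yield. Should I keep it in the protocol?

**Accepted answer:** Yes, the words "without glia" in your aim settle it.

You may hear that sorting these ganglia is wasted effort. That advice applies when someone purifies solely for fear that the non-neuronal majority will swamp the oxygen signal. After a night in Ara-C, those cells from adult rats take up little oxygen on their own. Such a person should wash the neurons off a few parallel wells and see whether what remains is enough to matter.

For you, even a reading near zero in those wells would change nothing. Glia have glucocorticoid receptors, and in a mixed well they could pass a steroid response on to neurons while hardly registering on the oxygen sensor. To learn what neurons do without them, you have to take them out.

Sort each rat's cells as one batch before splitting them into steroid and vehicle wells, so both start with the same purity. After the assay, stain for NeuN, a glial marker and nuclei to confirm the depletion and express uptake per neuron. Keep the columns in your protocol.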